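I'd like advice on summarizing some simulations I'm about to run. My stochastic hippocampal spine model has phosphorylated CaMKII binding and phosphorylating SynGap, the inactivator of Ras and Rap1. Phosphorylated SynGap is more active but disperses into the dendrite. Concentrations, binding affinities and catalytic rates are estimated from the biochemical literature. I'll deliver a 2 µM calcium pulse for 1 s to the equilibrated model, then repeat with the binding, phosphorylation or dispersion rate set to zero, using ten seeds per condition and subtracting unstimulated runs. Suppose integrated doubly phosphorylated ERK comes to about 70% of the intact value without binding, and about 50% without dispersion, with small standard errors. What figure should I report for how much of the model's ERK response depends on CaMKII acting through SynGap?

I start from what ERK responds to here, which is active Ras and Rap1, and therefore how much SynGap activity remains in the spine. CaMKII pushes that in two directions. Phosphorylation makes SynGap a better inactivator, lowering ERK, while dispersion removes it, raising ERK. To measure dependence on the whole route, I need the run in which CaMKII does nothing to SynGap.

Setting binding to zero gives me that, since phosphorylation and the resulting dispersion both follow from binding. If the route made no net contribution, this run would return 100% of the intact response, and it returns 70%.

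The tempting alternative is the 50% loss without dispersion. But in that run CaMKII still phosphorylates SynGap, and the more active form is trapped in the spine. I have removed the stimulating arm while leaving an inhibitory one in place, so ERK could fall even if the intact route had no net effect. That explains why it lands 20 points below the no-binding run, and why I can't add or average the two losses.

I also wonder whether overly tight binding could sequester SynGap and inflate the dependence. That would require a substantial share of SynGap to sit inactive in the complex, whereas catalysis releases it, and nothing given suggests that the literature-based constants are badly off. I can read the occupancy from the trajectories. Even appreciable sequestration would be part of how this model's CaMKII acts through SynGap, so it would affect the biological interpretation without changing the figure. The zero-phosphorylation run could exaggerate it, because the complex loses its catalytic exit.

I would report that about 30% of the model's integrated, baseline-subtracted ERK response to this pulse depends on CaMKII acting through SynGap, as a net effect defined by removing binding. I would give the 50% separately as the effect of retaining activated SynGap in the spine.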